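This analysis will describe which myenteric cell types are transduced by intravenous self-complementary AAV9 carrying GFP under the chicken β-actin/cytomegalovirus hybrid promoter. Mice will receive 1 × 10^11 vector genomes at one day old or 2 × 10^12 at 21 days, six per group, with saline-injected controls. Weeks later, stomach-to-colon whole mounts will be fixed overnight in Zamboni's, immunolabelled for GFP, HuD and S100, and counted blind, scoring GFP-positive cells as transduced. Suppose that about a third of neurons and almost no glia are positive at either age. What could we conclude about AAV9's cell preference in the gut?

Suppose you reported that AAV9 avoids enteric glia and later turned out to be wrong. The likeliest weak step would be scoring GFP-negative cells as untransduced. To turn positive, a cell must take up the vector, retain its genome and transcribe your cassette. Saline controls establish background, and HuD and S100 establish identity, but none shows that a glial cell containing the vector would make GFP.

The hybrid promoter is called ubiquitous and does work in many central astrocytes, which offers some reassurance. However, its strength varies considerably between cell types, and enteric glia are a distinct, neural crest-derived population. It would not have to be silent, only weak enough that cells with one or a few genomes fall below detection beside bright neuronal processes. That is quite plausible, and it would give your result at both ages. Self-complementary DNA removes the need for second-strand synthesis but does nothing to fix weak transcription.

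Glia could also lose the genome. They proliferate as the gut grows, diluting AAV episomes, while postmitotic neurons keep theirs. This could matter greatly after injection at one day old. It is a weaker explanation at 21 days, when division has slowed, but the promoter problem applies equally there.

You could conclude that intravenous AAV9 with this cassette gives lasting expression in about a third of myenteric neurons and almost no glia. You could not conclude that the capsid prefers neurons, because glia may carry the vector without reporting it. To find out, add a 21-day group given the same capsid and dose with a glial promoter such as GFAP, or measure vector genomes in glia by in situ hybridisation or after sorting. Glial GFP with the new promoter would show that your original cassette had hidden glial transduction, while scarce glial genomes soon after dosing would support a real delivery preference.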